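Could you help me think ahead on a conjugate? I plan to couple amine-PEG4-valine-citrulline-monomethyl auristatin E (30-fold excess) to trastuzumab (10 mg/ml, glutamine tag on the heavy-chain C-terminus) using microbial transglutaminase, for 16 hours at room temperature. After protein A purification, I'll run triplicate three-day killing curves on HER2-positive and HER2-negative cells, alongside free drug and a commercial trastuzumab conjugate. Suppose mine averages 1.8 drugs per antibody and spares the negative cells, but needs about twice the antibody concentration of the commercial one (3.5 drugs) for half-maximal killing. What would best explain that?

If this comparison misled you despite clean controls, the fault would probably lie somewhere between binding and payload release. Free drug shows that the cells are sensitive, and spared negative cells argue against much free-drug carryover, but neither measures how well your conjugate binds or delivers.

One possibility is that conjugation has weakened HER2 binding. However, your tag sits at the far end of the Fc, well away from the binding loops and separated from them by a flexible hinge. Transglutaminase works under mild conditions and largely ignores the native glutamines of glycosylated IgG, and 1.8 drugs per antibody fits about 90% occupancy of your two tags. To explain the gap, affinity would have to fall roughly twofold or more, and there is little structural reason to expect that.

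The other blind spot is the comparator. A commercial conjugate with 3.5 drugs is presumably trastuzumab emtansine, which carries DM1 on a noncleavable linker, whereas yours releases MMAE by proteolysis. Release, retention and potency can differ between them, so opposing differences could cancel. Both deliver potent microtubule inhibitors through the same receptor, though, so this limits how precisely you can claim equivalence without suggesting that yours is defective.

The best explanation is simply drug loading. Each of your antibodies carries about half as much payload, since 3.5 divided by 1.8 is 1.94, so needing twice as much antibody means essentially equal potency per attached drug. Replot both curves against conjugated drug concentration, and their midpoints should nearly coincide. I would report HER2-selective killing with comparable potency per payload in these cells, noting that the linkers and drugs differ. There is no remaining shortfall that calls for impaired binding as an explanation.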